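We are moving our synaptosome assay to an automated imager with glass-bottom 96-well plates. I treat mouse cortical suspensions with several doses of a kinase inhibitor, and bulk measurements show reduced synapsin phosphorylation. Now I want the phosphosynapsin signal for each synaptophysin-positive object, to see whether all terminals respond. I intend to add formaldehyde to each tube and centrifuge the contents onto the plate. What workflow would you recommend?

Replace the formaldehyde. It clumps suspended synaptosomes despite short exposure, cooling and glycine, so your software would merge responding and unresponsive terminals.

Give each suspension 10 minutes in 2–2.5 mM EGS, ethylene glycol bis(succinimidyl succinate), in PBS, then stop the reaction with glycine. Leave it in polylysine-coated wells for an hour. Opposite charges secure the particles without centrifugation or crosslinking to the glass.

Aggregates also form without fixative, so work promptly and pellet sparingly. Before interpreting individual objects, stain control wells for the largely exclusive markers VGLUT1 and VGAT. Objects carrying both suggest aggregation.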